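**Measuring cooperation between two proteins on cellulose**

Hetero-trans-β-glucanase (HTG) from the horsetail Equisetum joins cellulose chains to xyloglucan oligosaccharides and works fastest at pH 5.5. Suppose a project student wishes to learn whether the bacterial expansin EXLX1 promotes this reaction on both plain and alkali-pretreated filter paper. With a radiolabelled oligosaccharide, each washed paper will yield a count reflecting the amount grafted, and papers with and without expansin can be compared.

A quick test at pH 5.5 would suggest that EXLX1 helps on neither paper, and that conclusion would be false. The best pH for the enzyme is a poor one for seeing the expansin's contribution. In vitro, enhancement peaks at 4.5, falls to insignificance at 5.5 for reasons still unknown, and returns at a moderate level at 6–6.8. Both papers respond at pH 6, although alkali pretreatment gives much higher activity overall.

Build the experiment around pH. For each paper type, allow triplicates with and without expansin at 4.5, 5.5, 6.0 and 6.8, and add blanks in which HTG has been inactivated. Check pH in complete mock mixtures, because the saline and succinate buffers both influence it. Adjust enzyme dose and time until product formation is linear in every condition, paying particular attention to the more reactive pretreated paper.

Moisten 20 mg of paper with 20 µL of phosphate-buffered saline containing 0.4 µg EXLX1. Controls receive the same liquid without expansin or, when the protein is supplied as crude lysate, a matching empty-vector lysate. Follow with 10 µL containing HTG, 1 kBq oligosaccharide, 0.1% bovine serum albumin and suitably adjusted 0.45 M succinate. Allow up to 24 hours at 22°C, and end the reaction with formic acid.

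Remove ungrafted label with 6 M NaOH, first for 12 hours at 20°C and then for an hour at 100°C. Hot alkali demands resistant vessels and face protection. Give the papers an overnight rinse under running water before drying and counting.

Once blanks are subtracted, compare each expansin mean with the control for the same paper and pH. Tabulate the absolute increase beside the ratio, because the lower baseline of plain paper can make a modest increase appear dramatic. Finally, plot both quantities against pH, and credit EXLX1 with promoting grafting on each paper that shows a clear increase anywhere in the series.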